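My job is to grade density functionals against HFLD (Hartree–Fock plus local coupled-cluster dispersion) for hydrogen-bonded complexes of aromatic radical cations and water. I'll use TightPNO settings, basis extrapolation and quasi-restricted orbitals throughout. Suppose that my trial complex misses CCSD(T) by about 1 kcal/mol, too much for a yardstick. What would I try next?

"Throughout" covers two decisions, and only one is forced. When a condition needed by the expensive part of a calculation is also applied to the cheap part, error can enter there, and refining the expensive part won't remove it.

Dispersion needs the restricted determinant, but the Hartree–Fock interaction energy doesn't. For these complexes, quasi-restricted reference energies typically give a miss of about this size, in no established direction. I could waste weeks on thresholds, or drop a usable method.

First I'd rebuild the total from counterpoise-corrected unrestricted (UHF) energies, keeping the dispersion as it is. The UHF runs will already exist, since my orbitals derive from them. That should bring me within a few tenths, perhaps thanks to spin polarization, and UHF's bad record in MP2 doesn't apply. I'd reconsider restricted reference energies only on finding strong contamination, say ⟨S²⟩ more than about 0.2 too high in the complex or cation.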